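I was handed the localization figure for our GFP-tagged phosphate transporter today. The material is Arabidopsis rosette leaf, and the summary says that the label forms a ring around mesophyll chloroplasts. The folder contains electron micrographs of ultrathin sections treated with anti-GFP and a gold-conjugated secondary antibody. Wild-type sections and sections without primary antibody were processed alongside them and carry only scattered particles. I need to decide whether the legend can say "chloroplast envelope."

My first question is what produced this ring. Had it been green light in a confocal image, I would want lifetime or spectral evidence, since chloroplasts can outline themselves with autofluorescence at normal GFP settings. But these rings consist of gold particles detected with electrons. Fluorescence contributes nothing to the image, so I can proceed with a normal immunogold analysis.

I will code the files to hide the genotypes and sample chloroplast profiles systematically. Because the antibodies hold the gold some distance from its target, I will define a band extending roughly 25 nm to either side of the envelope. Then I will count particles per unit area in that band, the stroma, the thylakoids and the cytosol, and repeat this for both controls. Stretches pressed against the tonoplast or plasma membrane will be scored separately as ambiguous.

If the envelope is enriched over its surroundings and the controls across independent plants, the legend can say "chloroplast envelope." I will leave inner versus outer membrane open, because this labeling is too coarse to settle it.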